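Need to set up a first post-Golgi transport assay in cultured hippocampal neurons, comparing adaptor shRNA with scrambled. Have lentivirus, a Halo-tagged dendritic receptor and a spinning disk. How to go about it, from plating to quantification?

I'd use a Halo block and chase, which follows newly made receptor with your existing construct, provided the tag is extracellular.

Plate E18 rat or E16 to E17 mouse neurons at about 30,000 per square centimetre on poly-lysine-coated glass in Neurobasal with B27. Add fluorescently marked shRNA or scrambled virus around day 5, transfect the receptor sparsely on day 11, and image on days 12 to 13. Confirm knockdown in sister wells.

Block existing receptor with a nonfluorescent, permeant Halo ligand, wash thoroughly, and allow two to three hours of synthesis. Hold at 20°C in HEPES-buffered medium for up to two hours to load the Golgi, label with 100 nM JF646 Halo ligand, wash, and release at 37°C. Labelling one dish immediately after blocking checks that the block was complete.

Take somatic stacks every two minutes for an hour to measure Golgi emptying. In separate cells, film proximal dendrites and the axon at two to five frames per second. Bleaching the segment first makes incoming carriers easier to see.

Use kymographs to score carriers entering per minute, speed and the fraction entering the axon, since adaptor loss may cause missorting without slowing exit. In non-neuronal cells lacking AP-1, microtubule-dependent tubules can keep draining the Golgi. Neurons may differ, but if emptying looks normal, check the soma for excess tubules shared with a cargo that normally travels separately. Analyse 10 to 15 neurons per condition blind, across three cultures, treating cultures as replicates. Confirm with shRNA-resistant rescue.

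If the signal is too faint, switch to RUSH, remembering that B27 contains biotin.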